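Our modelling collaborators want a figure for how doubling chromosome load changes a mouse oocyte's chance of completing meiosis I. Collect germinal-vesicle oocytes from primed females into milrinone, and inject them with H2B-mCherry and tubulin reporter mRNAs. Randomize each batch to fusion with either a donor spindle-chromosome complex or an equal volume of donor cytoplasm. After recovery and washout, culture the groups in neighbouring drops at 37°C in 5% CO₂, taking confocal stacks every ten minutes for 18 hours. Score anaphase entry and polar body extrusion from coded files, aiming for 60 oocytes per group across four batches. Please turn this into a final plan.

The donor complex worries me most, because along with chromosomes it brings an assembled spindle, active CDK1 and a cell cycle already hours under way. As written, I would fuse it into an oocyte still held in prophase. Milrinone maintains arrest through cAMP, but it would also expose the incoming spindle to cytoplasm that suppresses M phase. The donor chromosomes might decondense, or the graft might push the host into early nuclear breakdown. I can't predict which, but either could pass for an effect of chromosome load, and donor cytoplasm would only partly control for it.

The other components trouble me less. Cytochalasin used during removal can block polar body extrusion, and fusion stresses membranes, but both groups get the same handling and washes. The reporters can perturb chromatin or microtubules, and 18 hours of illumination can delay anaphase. Before calling those exposures controlled, I should ask whether the transfer could change how much they matter. Extra labelled chromatin might suffer more light damage, or an already burdened spindle might fail under stress that controls withstand. Neither is established, but normal control maturation would exclude neither. I need to see both groups divide without filming.

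To deal with the stage mismatch, I'll release injected recipients and donors together and fuse about five hours later, when both are in meiosis I. Within each batch, I'll then allocate complex and cytoplasm recipients at random to imaging or undisturbed incubator culture, collecting enough for 60 per unfilmed group. Eighteen hours after washout, all four groups will be coded and scored for extrusion, with segregation confirmed by chromosome spreads.

The figure for the model will be the batch-adjusted deficit in unfilmed oocytes, with its interval, stated for transfer at that stage. If the filmed deficit is clearly larger, I'll describe the excess as dependent on imaging.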